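An axon biologist would assume that stabilising actin leaves its partner spectrin in place. Yet jasplakinolide, for unknown reasons, depletes spectrin from some stretches of cultured sensory axons, so examining only stained stretches overstates the drug's protection.

Similarly, high-dose cisplatin nearly erases the marker MYO7A from cultured mouse ear hair cells, probably by blocking protein synthesis, and cells still present get counted as dead. In both cases, treatment alters the identifying label.

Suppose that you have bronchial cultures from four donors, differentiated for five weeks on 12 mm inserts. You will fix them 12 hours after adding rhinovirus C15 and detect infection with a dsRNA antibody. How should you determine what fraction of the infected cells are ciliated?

You must identify cells after harming them, when damage may have removed their distinguishing features.

| Part | Axon | Ear | Airway |
|---|---|---|---|
| Insult | Jasplakinolide | Cisplatin | Infection |
| Vulnerable label | Spectrin | MYO7A | Ciliary tuft |
| Steadier guide | Tubulin | Actin bundle | FOXJ1 |

Counting tufts could therefore understate the ciliated fraction. By 12 hours, infected ciliated cells can lose apical acetylated α-tubulin while retaining the transcription factor FOXJ1.

Co-stain for both, score FOXJ1-positive cells as ciliated, and record tubulin separately as apical, dispersed or absent. Results differ between labs, so check whether tuftless FOXJ1-positive cells are commoner among infected cells than in donor-matched mocks.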